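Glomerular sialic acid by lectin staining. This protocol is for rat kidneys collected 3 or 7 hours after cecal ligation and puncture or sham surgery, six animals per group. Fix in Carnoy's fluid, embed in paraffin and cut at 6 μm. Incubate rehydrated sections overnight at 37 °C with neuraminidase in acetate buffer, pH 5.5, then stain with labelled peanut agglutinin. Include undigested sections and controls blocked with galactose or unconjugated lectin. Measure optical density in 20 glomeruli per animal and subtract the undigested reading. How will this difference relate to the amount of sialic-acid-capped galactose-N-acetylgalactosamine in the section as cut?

Let's follow one capped galactose-N-acetylgalactosamine on a podocyte glycoprotein. Until fixation, it sits in living tissue and can be shed or desialylated. Carnoy's fluid then precipitates its carrier and stops that turnover. The solvents remove much of the glycolipid, but that happens before cutting, so it doesn't affect our comparison with the section as cut.

Next our sugar spends a night in warm buffer, and we should ask whether it could lose its cap, or wash away, without any added enzyme. Acid does release sialic acid, but useful hydrolysis takes something like pH 2 and 80 °C. At pH 5.5 and 37 °C we are orders of magnitude slower, and the tissue's own sialidases are unlikely to work after fixation and hot paraffin. Its carrier is not cross-linked, but it is coagulated, so leaching should be modest. To mislead us, buffer effects would have to rival the strong unmasking expected on the heavily sialylated podocyte coat, which is unlikely. Keeping the undigested sections overnight in the same buffer accounts for them anyway.

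Now the neuraminidase arrives. Could our cap resist it? Side-chain O-acetylation slows cleavage, and 4-O-acetylation can block it. However, overnight digestion of a 6 μm section gives slow substrates plenty of time, and a large or sharply changing share would have to resist completely to overturn the reading. Nothing here indicates that. Once uncapped, our disaccharide binds peanut agglutinin, while those already bare stain in both sections and subtract out. The blocking controls confirm that this binding is specific.

So we expect the difference to be positive and to rise with the amount of sialic-acid-capped galactose-N-acetylgalactosamine in the section as cut, roughly proportionally while staining remains unsaturated. It is a relative measure of accessible, enzyme-sensitive sites, and a smaller difference after ligation would indicate fewer of them.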